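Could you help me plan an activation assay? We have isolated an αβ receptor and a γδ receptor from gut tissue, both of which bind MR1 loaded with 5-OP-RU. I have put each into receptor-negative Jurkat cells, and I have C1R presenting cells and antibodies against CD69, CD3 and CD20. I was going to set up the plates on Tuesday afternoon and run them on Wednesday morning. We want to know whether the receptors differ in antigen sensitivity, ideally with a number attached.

Overnight coculture is the customary approach, but it can hide the difference you want to measure. The stronger line approaches its CD69 plateau while the weaker keeps gaining, so receptors about tenfold apart in sensitivity can look identical at a given dose. Plan to harvest on the same day, at about 4 hours.

1. Check that the lines have comparable surface CD3 and comparable MR1 tetramer binding relative to CD3.
2. Run a pilot with harvests at 2, 4, 6 and 20 hours. The evidence for four hours is slim, so shift it if necessary to a point where your stronger line has cleared background but has not levelled off.
3. Treat C1R cells with 5-OP-RU across 0.0001–1 nM. Combine 50,000 of them with 100,000 Jurkat cells per well, in triplicate.
4. Add controls with vehicle-treated C1R cells and with receptor-negative Jurkat cells. Put each line on plate-bound anti-CD3 as well.
5. **Stop everything at 4 hours, or your piloted time, including the anti-CD3 wells.** A control left until morning could disguise a slow line. You can keep a duplicate plate for 20 hours to look for catching up.
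6. Stain for viability, CD69, CD3 and CD20. Gate on live CD20-negative cells to remove C1R, and measure both CD69 intensity and percentage positive.
7. Confirm that the anti-CD3 responses agree. Otherwise, you may be measuring the cells' general ability to signal.
8. Pick a response on the rising part of both curves. Divide the dose the weaker receptor needs to reach it by the dose the stronger needs. This is your number, and either receptor could be the stronger.
9. If the curves coincide, try an earlier harvest or CD3ζ phosphorylation before declaring a tie. If they differ and you want to locate the cause, swap variable domains, discarding chimeras with impaired ligand binding or anti-CD3 responses.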